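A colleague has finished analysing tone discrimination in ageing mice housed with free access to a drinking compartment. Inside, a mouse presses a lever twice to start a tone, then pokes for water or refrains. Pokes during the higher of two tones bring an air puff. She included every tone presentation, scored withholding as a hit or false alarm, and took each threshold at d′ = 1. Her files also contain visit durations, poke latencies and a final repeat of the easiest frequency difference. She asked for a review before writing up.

Her decision to include every presentation is sound. The concern in free-access tasks arises when simply entering the compartment starts a trial. Animals that run in and out without meaning to drink are then credited with withholding, which drives hits and false alarms upward, compresses d′ and exaggerates thresholds. In that design, one looks for a peak of brief, pokeless visits and reports results with and without them.

Here, a tone requires two lever presses. A mouse that merely runs through hears nothing and contributes no trial, while one that presses, listens and leaves promptly may well be rejecting the tone. Removing short visits would risk discarding those decisions without correcting any bias. The ordinary analysis applies, and the write-up should set it out as follows.

1. Retain all lever-initiated trials. Withholding is a hit when the tone is punished and a false alarm when it is safe.

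2. Group trials by mouse and frequency difference, drawing safe and punished trials from the same days so that both reflect the same level of caution.

3. Estimate the hit rate H and false-alarm rate F as (trials without a poke + 0.5)/(trials + 1). This keeps perfect performance from producing infinite scores.

4. Calculate d′ = z(H) − z(F), with z denoting the inverse normal cumulative distribution. Interpolate between the tested differences to locate d′ = 1.

5. Give the criterion, −[z(H) + z(F)]/2, at each difference, since mice tend to hold back more when tones become similar.

6. Compare poke latencies between tones. Hesitation before punished pokes would suggest some discrimination that the yes-or-no score does not capture.

7. Confirm that performance rebounded on the final easy difference. A rebound shows that the mice had not abandoned the task during the hardest one.

With those routine checks documented, she can report the thresholds from the full set of trials.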